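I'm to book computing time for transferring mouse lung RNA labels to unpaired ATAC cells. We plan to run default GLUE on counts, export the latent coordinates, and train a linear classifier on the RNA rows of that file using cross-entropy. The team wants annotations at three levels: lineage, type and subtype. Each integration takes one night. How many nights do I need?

A classifier taught on one assay and applied to another makes me pause. When its loss helps train the shared space, transfer can suffer, probably because the space gets molded to distinctions that the second assay lacks. GLUE trained that way tends to label ATAC cells less accurately, and each label set would need its own integration and validation.

But that requires a route from the labels back to the encoders. Ours will have finished training before any label is used, and the classifier only reads a file. It can't move a single cell, so the same coordinates serve all three levels.

I'll book one night and fit the three classifiers the next morning.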